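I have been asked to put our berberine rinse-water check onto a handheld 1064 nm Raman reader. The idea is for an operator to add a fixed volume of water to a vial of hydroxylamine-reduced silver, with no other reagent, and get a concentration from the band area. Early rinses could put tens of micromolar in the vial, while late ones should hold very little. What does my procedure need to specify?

Berberine's signal on this colloid peaks near 1 µM and is low at 10–100 µM, even at 1064 nm. A single vial could therefore make a dirty rinse look clean. I need to scan standards in our rinse water, since the curve in real samples isn't established. Each unknown then needs closely spaced dilutions, because one leap could miss the peak. I'll use fresh vials with the same batch, proportion and delay. If signal drops steadily from the first step, I'll calibrate there. If it rises or stays flat, I'll require a mapped curve before anyone reports a number.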